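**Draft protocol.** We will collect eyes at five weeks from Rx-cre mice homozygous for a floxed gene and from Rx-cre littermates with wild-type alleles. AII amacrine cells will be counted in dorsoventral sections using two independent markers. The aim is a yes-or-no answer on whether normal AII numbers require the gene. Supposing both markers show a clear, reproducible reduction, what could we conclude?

**Comments.** The design treats a tissue as mutant although the change must occur in each founding cell. Cells that slip through keep working and mask part of the defect. That may well happen here, because Rx-cre can delete completely in nasal retina but unevenly in the regions these sections cross. Measuring the full loss would take separate nasal counts and staining of survivors for the target protein.

Your question, however, is only whether the gene is required for normal numbers. Cells that keep it can shrink a deficit, but cannot account for one. A clear reduction therefore answers yes, and the protocol can stand.

1. Cut dorsoventrally through the optic nerve head.
2. Count matched fields with both markers, blind to genotype.
3. If the reduction appears, report that normal AII numbers in the sampled retina require the gene.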